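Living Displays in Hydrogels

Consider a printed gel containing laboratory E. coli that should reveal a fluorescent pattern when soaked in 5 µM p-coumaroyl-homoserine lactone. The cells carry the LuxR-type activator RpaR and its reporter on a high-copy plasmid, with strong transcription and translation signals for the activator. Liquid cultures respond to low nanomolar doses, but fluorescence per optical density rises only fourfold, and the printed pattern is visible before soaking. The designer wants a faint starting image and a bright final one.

The most promising change is to make far less activator. Strong expression from many gene copies can supply much more than the target promoters need. The surplus stimulates transcription without ligand and can reduce induced output, perhaps by competing with reporter synthesis. A hundredfold cut in translation can therefore lower background severalfold while increasing brightness. Shortening the camera exposure or weakening the reporter merely dims both images.

Begin by knocking out the activator. If untreated cells go dark, its abundance is worth tuning. If they still glow, examine the reporter promoter and upstream readthrough.

Next, compare three levels of activator translation: the strong original, the very weak ribosome-binding site BBa_B0033, and that site combined with an inefficient start codon. BBa_B0033 has nominally 1% of the strength of BBa_B0034. A cautious step to a medium site may leave the protein in excess. Reporter translation should remain strong throughout.

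Measure a complete dose response for each, correct fluorescence per optical density for background, and fit

S = b + (a − b)c^h/(EC50^h + c^h).

The baseline b and plateau a should be compared individually, since they can move in opposite directions. The other terms are inducer concentration c, half-maximal concentration EC50 and Hill coefficient h.

The first penalty for weakening is a larger EC50, which matters little in a concentrated bath. Choose the greatest S(c)/b at the concentration reaching the cells, requiring c ≥ EC50 × 19^(1/h) for 95% of the response. Stop when that margin disappears or contrast ceases to improve. Verify that the baseline can be distinguished from autofluorescence, since dividing by almost zero exaggerates performance.

Support for this approach comes from the related activator BjaR in one strain, so confirm it for RpaR in culture and then in the gel. Weakening may reduce output when an activator is already scarce or unstable, and it usually worsens leak with repressors.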